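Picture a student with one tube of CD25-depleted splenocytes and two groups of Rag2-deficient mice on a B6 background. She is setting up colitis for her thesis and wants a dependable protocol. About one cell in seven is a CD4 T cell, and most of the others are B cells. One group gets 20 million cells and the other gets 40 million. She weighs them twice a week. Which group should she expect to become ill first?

Expect the lower dose to cause disease. The other group may never get sick. The proportions match, but do the multiplication: roughly three million conventional CD4 cells against six million. That larger pool, together with B cells and a few Foxp3-positive cells lacking CD25, can re-establish regulation inside the host. Six million purified CD4 cells would still cause colitis, which is why experience misleads us here. She should aim near three million and, because the boundary is uncertain, check both groups by histology at four weeks.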